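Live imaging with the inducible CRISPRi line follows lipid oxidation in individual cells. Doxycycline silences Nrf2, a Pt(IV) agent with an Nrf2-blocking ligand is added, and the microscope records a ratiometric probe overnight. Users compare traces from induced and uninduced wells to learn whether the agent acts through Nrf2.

Pair every imaging run with direct measurements of drug uptake and release in induced and uninduced cells. Silencing Nrf2, like deleting it, may hinder reduction of the agent, so a flat trace could reflect either a missing target or unreleased payloads.

1. Image matched doses of agent, cisplatin, ligand and both free payloads together, alongside vehicle. Cisplatin bypasses reduction, so it shows whether silenced cells can respond to active platinum.
2. Add RSL3 wells and keep the raw baselines. These reveal headroom and resting oxidation, although neither reports activation.
3. Harvest sister plates early, midway and late, since release may merely lag.
4. Measure total and DNA-bound platinum by ICP-MS. The total gives uptake, and DNA-bound divided by total estimates release. A glutathione probe cannot substitute, because protein cysteines may be the main reductant.
5. Compare conditions. Similar totals with a lower ratio after silencing point to impaired activation. Matching totals and ratios, with headroom, support action through Nrf2.

Reports from other groups conflict, so let step 4 establish whether your agent is affected.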